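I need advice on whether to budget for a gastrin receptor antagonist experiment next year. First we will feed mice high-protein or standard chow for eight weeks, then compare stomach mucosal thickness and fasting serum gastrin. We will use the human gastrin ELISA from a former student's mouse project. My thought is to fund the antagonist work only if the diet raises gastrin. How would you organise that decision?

Your rule cancels the work on a null, so the kit must first show that it can find a rise. The student's project does not establish that. One ELISA for human gastrin is said to miss known elevations in mice even though it had been used on mouse serum before.

When the feeding period ends, also bleed about four Kcnq1 knockouts, whose fasting gastrin is high, and four age-matched controls. Give all animals the same overnight fast, chill the blood at once, separate it cold and immediately store several aliquots at −80 °C. Assay diet and reference sera together. Include successive twofold dilutions of a knockout serum into the normal range, because a dietary effect could be modest.

The kit passes if it shows approximately the expected knockout elevation and resolves those steps. In that case, apply your funding rule. If it fails, a flat diet comparison is no reason to cancel. Keep the budget line open and decide from stored aliquots run in a mouse-validated assay, such as a radioimmunoassay, that does separate the references.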